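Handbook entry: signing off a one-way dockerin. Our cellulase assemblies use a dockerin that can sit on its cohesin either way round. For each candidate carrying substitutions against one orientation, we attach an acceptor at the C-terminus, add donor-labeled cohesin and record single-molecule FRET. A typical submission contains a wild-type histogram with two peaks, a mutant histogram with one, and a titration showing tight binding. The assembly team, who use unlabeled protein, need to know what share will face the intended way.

1. Mark the share as unresolved. Even a terminal dye can weaken just one orientation, so that a mild mutation erases its peak. Without dye, that orientation could still be the majority. Two wild-type peaks show only that both survive labeling, and the other orientation can keep binding tight.
2. Run single-molecule pulling on the mutant with and without dye, ideally beside both forms of wild type. This comparison matters most, because dye and mutation effects need not add.
3. Tether at defined sites and keep only traces showing a marker domain unfolding on each partner, to exclude nonspecific events.
4. Classify whole traces, since a strong complex can break at low force after a stabilizing domain unfolds. Sound assignments give fractions that hold across pulling speeds and shift oppositely with opposing mutations.
5. Convert each fraction f to odds, f/(1−f). Labeled over unlabeled odds gives the dye bias. Unlabeled mutant over unlabeled wild-type odds gives the mutation's effect.
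6. Report the unlabeled mutant's fraction. For assemblies that will be stored, vary the contact time first, because brief contacts may reflect association rates rather than equilibrium.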